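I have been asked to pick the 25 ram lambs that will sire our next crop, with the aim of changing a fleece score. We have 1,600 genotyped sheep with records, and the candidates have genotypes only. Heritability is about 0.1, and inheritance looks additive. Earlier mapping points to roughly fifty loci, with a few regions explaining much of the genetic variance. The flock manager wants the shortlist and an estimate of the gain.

Before ranking any lambs, I need to test a tuned random forest against GBLUP, because the locus count could change the winner. With about 50 QTL, a forest can be more accurate even under pure additivity. Trees concentrate on markers near the largest loci, while GBLUP gives every marker the same prior variance. My small reference and low heritability favour that advantage.

I will simulate 50, 100 and 5,000 QTL on our genotypes, keeping our heritability and record count. After tuning on a separate replicate, I will fit both models to the same 20 replicates and predict a later generation. For each scenario, I will average the paired differences in correlation with true breeding values and calculate their standard error.

The evidence rests on one simulation design, and I expect a modest lead that may vanish by 100 QTL. If it holds for our panel, the forest ranks the lambs. Its predictions tend to be compressed, so I will regress true on predicted values and apply that slope before estimating gain.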